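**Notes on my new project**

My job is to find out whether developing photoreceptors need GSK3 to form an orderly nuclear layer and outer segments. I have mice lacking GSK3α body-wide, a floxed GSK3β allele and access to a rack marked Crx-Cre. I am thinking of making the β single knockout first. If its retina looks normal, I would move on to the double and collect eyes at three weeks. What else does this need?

I should use the 219-kb BAC-Crx-Cre and confirm GSK3β loss on retinal sections. That means identifying the construct on that rack first, because the label could also mean the 12-kb line, which deletes in pigment epithelium as well.

My reason is what happens with HSP90. When HSP90α is absent, removing HSP90β with the 12-kb line gives small mice with retinal whorls. The BAC line gives normal growth and grossly intact early layers, yet most photoreceptors make no outer segment. I can't assume GSK3 will split the same way, but other tissues need it, and I want defects I can interpret.

A healthy single knockout won't vouch for the driver, since GSK3α could cover for deletion in the wrong places. Nor will a whole-retina blot reliably show photoreceptor loss if the inner retina keeps the protein.

Three weeks may also be too late to distinguish failed development from degeneration. The BAC HSP90 double knockout is informative at day 9 and has lost most photoreceptors by day 17. I'll move collection earlier and check the construct before pairing anything.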